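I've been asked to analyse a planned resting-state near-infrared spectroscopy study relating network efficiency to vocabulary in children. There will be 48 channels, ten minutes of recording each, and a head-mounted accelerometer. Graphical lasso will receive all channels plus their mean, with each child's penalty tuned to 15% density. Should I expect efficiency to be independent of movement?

Unequal edge counts would be the usual objection, but every child gets the same density. My concern is that a nuisance has to earn its connections under a sparsity penalty before it can explain anything away. If those connections are shrunk, shared fluctuations can remain in everything else.

Here that would leave movement in the channel-to-channel edges, and any link between fidgeting and vocabulary could pass for a network finding, in either direction.

Limited adult fMRI evidence points this way. Graphical lasso metrics track motion at about 5–25% density, and seldom in denser graphs. Adding a global node changes nothing about that, while regressing first helps. Shrinkage is only a candidate explanation, and optical data may differ, so I won't assume independence.

I'll regress each channel on the mean and fit the residuals, then compare with graphs built with and without the extra node. Across roughly 2–50% density, I'll correlate efficiency with accelerometer movement and bootstrap the paired differences over children. If my suspicion holds, only regression should weaken the relationship, and I'll adopt it, keeping unregressed results beside it.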